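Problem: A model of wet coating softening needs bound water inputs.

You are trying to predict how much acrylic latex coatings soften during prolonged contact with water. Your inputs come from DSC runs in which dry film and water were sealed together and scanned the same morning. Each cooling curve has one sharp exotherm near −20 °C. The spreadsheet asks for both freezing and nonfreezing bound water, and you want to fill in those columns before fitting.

The usual first move is to enter zero for freezing bound water, perhaps after another thermal cycle. However, brief cycling probably leaves the film short of water, so the colder peak can be absent and total bound water roughly 15–50% too low. Your model would inherit both errors.

Replace the inputs using preweighed film that has spent seven days immersed in excess water before pan loading. Few formulations underpin that duration, so check that bound water roughly follows weight gain. If nothing appears around −40 to −50 °C, extend the immersion before accepting zero.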